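When a barrier keeps a probe from its target, the measurement comes out too small, and it can do so very reproducibly.

Biochemists meet this when chemically modifying a site on the inner face of a membrane transporter. Too little reagent enters the cell, so binding seems only partly inhibited, despite excess reagent and tight replicates. Enough detergent to open the membrane reveals full inhibition. In any field, agreement among replicates says nothing about whether the probe arrived. Remember that as we size a study.

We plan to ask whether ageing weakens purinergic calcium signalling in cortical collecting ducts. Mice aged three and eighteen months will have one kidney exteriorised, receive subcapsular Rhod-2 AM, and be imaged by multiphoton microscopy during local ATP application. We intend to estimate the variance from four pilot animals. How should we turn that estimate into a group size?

Before calculating, notice that the indicator is deposited outside its target, and an indicator that never enters gives consistently tiny signals. Our dye stands where the modifying reagent stood, with the route through the cortex as the probable barrier. Subcapsular delivery loads proximal tubules but hardly labels ducts, even with an anion transport inhibitor. The pilot would measure background noise, and both ages would look equally unresponsive however many mice we used.

Detergent is no option in a working kidney. Run the pilot with tubular or interstitial micropuncture, trying about 10 µM at several sites, and verify duct loading after 30 minutes. Expect real variability, because some cells in flowing ducts spontaneously peak near threefold and can mimic an ATP response. Match baseline and response windows, include vehicle, and calculate group size from the between-mouse variation in changes of mean signal and peak frequency.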